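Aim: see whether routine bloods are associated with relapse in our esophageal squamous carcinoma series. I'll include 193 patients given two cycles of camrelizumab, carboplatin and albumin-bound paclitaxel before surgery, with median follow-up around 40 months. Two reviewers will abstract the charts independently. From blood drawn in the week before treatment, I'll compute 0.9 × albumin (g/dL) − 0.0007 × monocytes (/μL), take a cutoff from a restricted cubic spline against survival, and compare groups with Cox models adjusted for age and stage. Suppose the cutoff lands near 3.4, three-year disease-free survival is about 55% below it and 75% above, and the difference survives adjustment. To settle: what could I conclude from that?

Let's start with the monocyte. When we draw it, it has met no camrelizumab, chemotherapy or surgery, so it reflects the untreated patient. It circulates for a day or so and responds to passing stress, but a swing of 200 cells/μL moves our score only 0.14. Albumin reflects weeks of inflammation and poor intake, plus current hydration. Typical values of 4.2 g/dL and 450/μL give about 3.5, so our cutoff is plausible, and fluctuations would mostly blur the groups.

Could we just be seeing bulky tumours that obstruct eating? We could in part, but adjusting for stage limits that, and any remainder would explain the association without erasing it.

We also chose the cutoff using these outcomes, which flatters the gap and its p-value. With reasonably balanced groups, 20 points is roughly three standard errors, so some shrinkage is likelier than disappearance. Fitting the score continuously and bootstrapping the cutoff selection will size that up.

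We can conclude that a lower pretreatment score is associated with shorter disease-free survival in this series, independently of age and stage. Since that endpoint includes deaths, we should report recurrences separately. The 3.4 threshold needs outside validation, and with everyone on one regimen, we have shown neither causation nor who benefits from camrelizumab.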